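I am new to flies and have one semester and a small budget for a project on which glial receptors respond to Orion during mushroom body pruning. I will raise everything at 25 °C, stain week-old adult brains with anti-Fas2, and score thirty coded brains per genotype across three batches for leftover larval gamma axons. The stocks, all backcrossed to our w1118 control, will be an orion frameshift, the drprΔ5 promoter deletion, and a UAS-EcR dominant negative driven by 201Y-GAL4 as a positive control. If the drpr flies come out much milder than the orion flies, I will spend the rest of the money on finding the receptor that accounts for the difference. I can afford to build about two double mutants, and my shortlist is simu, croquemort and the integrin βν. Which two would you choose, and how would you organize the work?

Your comparison can only point to a second receptor if the drpr flies really lack Draper. Because drprΔ5 removes the promoter region and leaves most of the coding sequence, transcription from another start site could supply some functional protein. I cannot say that this happens in pupal glia, but if it does, a weak allele compared with an orion frameshift would give exactly the gap you plan to chase. Double mutants would not expose the mistake, since removing another engulfment gene could enhance a partial loss of Draper whether or not its product responds to Orion. A blank whole-head Western would also leave room for a little protein in the relevant glia.

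The other worries are smaller. Week-old brains will miss a temporary delay in pruning, but lasting axons are a fair endpoint when both mutants are scored at the same age. Fas2 stains alpha and beta axons strongly and could hide a few gamma fibers, though your EcR control will show whether you can recognize a substantial defect. Backcrossing, coding and three batches deal reasonably with background and scoring bias.

Among your candidates, I would tentatively favor simu and βν, because both plausibly help recognize material for engulfment, whereas croquemort may matter more for degrading it afterward. Both are on the second chromosome and drpr is on the third, which keeps the crosses simple. Even so, enhancement would show a contribution to pruning without proving a response to Orion.

Hold off on the doubles, and obtain a drpr allele that disrupts coding sequence shared by all isoforms. Start crossing it into your w1118 background now, then score it beside your planned genotypes. If it approaches orion in severity, drop the receptor search and make Draper your project. If it remains much milder, build the simu and βν doubles with that allele.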